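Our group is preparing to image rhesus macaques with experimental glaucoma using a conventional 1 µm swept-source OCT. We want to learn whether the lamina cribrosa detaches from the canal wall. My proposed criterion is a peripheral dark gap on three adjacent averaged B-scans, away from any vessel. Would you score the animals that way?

Use that criterion only to find candidates. In human glaucoma, such instruments can show a false band across multiple B-scans because polarization-dependent detection misses returning light. This is unproven in macaques, so start with the human procedure and check whether any gaps disappear.

Acquire polarization-diversity OCT with balanced reference powers. Using the two complex signals, find each gap in |E1 + E2|², then inspect the same place in the polarization-independent image, |E1|² + |E2|². Report untested gaps as suspected, with birefringence artifact not excluded, and score only persistent, unshadowed gaps as probable disinsertions.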